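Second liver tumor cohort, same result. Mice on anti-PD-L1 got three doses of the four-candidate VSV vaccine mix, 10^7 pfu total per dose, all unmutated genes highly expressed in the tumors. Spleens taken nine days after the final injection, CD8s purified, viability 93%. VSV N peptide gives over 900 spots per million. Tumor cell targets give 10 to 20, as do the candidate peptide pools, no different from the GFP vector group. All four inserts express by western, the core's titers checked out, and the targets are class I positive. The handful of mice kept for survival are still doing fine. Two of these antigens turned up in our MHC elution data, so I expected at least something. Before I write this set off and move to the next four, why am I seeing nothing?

My best bet is that you looked too early. CD8 responses to VSV-encoded self antigens can build for weeks after the antiviral peak, and at a quarter dose each may be undetectable on day nine. Timing is uncertain for your antigens, so test your survivors about 30 days after the last dose against time-matched GFP controls, remembering that survivors can overrepresent responders. Retest negatives singly at full dose, eluted candidates first.

Next is tolerance, compounded by VSV immunodominance. Elution shows presentation, not that responsive T cells exist. Try priming with adenovirus or peptide/poly(I:C)/anti-CD40 before boosting with VSV.

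Purifying CD8s also discards CD4s, and VSV-delivered self antigens can induce Th17 responses, so restimulate whole splenocytes for 48 to 72 hours and measure IL-17 alongside IFNγ. Check liver and tumor lymphocytes too, and expand leftover cells with peptide for a week to reveal rare responders.

Before dropping the set, compare tumor burden in your survivors with GFP controls. If vaccinated mice do better, deplete CD4s and CD8s separately next time. If they don't, and the late and broader assays are blank, move on.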